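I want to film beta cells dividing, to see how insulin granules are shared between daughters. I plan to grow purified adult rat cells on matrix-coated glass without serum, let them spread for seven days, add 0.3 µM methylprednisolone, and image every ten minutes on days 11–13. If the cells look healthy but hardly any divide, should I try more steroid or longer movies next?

**Best answer:** Both options change the test while leaving its lead-up untouched. What cells go through beforehand can persist and alter what a given dose does. Azide, for example, slows particles inside yeast much less if the cells first get a sugar-free wash, though why washing protects them is unknown.

Your lead-up is a week of spreading without steroid. Expect it to leave you with few divisions, and tempt you to discard a useful stimulus.

Adult rat beta cells cultured this way can lose their proliferative response to glucocorticoids by day 6, even with nearly all of them alive. The reason is unknown. So change the start first: add your 0.3 µM on day 1, or day 3 at the latest, and renew it with the medium every three days. You can keep your filming dates, since continuous exposure brings new cells into cycle for about two weeks. To confirm that timing is responsible, compare day 1 and day 7 starts from one preparation, filming equally long after dosing, each beside vehicle wells of the same age.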